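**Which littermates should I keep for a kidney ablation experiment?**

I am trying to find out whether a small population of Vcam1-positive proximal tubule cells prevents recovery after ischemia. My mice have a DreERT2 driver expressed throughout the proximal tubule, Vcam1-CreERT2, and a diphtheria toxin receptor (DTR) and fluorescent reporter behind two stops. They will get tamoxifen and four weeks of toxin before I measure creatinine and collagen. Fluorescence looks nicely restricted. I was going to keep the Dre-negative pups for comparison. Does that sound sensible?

**Best answer**

If you can keep only one control, keep the pups with the tubule Dre driver and DTR but no Vcam1-CreERT2, and give them both tamoxifen and toxin.

Dre removes its stop throughout the proximal tubule, leaving much of the cortex protected by a single cassette. If that cassette allows slight read-through, weeks of toxin could kill enough cells to cause fibrosis. Dre-negative mice escape this, so helpful ablation could look weak and neutral ablation harmful. Restricted fluorescence cannot rule it out, since very little DTR makes a cell sensitive.

1. List the cells each driver alone leaves behind one stop. Unintended killing is roughly population size × fraction recombined × probability of lethal leak. Without leak measurements, suspect the largest population, here the tubule.
2. If resources allow, include both single-driver DTR groups and a group with both drivers but no DTR. Otherwise, prioritize tubule Dre plus DTR.
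3. Match tamoxifen, toxin and ischemia across all groups. Leaving out either drug hides the artifact.
4. Score fibrosis by region as well as overall. Ischemia hits the outer medulla hardest, so extra scarring elsewhere, confined to mice with Dre and DTR, is suspicious.
5. Before the main experiment, pilot the full schedule in tamoxifen-treated Dre;DTR mice without ischemia, with and without toxin. Measure kidney injury markers, cell death and collagen.
6. Choose the shortest course that depletes your target with little background damage. Revalidate before going beyond four weeks, and switch systems if background approaches the effect you expect.

The evidence is sparse and comes from liver, where the damage appears mild at four weeks. Leak is only the proposed cause, so your pilot matters. Report that this control leaves the Vcam1 knock-in and Cre effects unmatched. Brief dosing, similarly sized driver populations or a demonstrably tight construct could change the priority.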